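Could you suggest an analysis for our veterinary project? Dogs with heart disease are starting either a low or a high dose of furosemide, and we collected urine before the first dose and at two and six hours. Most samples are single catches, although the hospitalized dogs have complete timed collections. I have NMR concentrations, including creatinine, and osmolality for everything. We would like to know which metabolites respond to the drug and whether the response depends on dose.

Extra water lowers the concentration of most urinary solutes, but some reported values do not follow. Background signals, fitted noise and possibly volatile compounds can stay level. Furosemide dilutes urine, so routine division by osmolality would make those values rise after dosing, and rise most in whichever group is most dilute. Creatinine or probabilistic quotient normalization would repeat the error, so their agreement proves nothing.

The first two steps matter most, and both use raw concentrations.

1. Establish what you can still measure after dosing. Open the spectra of the most dilute samples and examine the assignments and fits. Tally values below the quantification limit for each dose at each time. Where failures are widespread, drop the metabolite or confine it to comparisons in which it is measurable. Where they are few, keep and flag the measured numbers. Handle true nondetects as censored, with no constant substituted.

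2. Establish what follows dilution. Graph log concentration against log osmolality, overall and within each dose and time, because a real drug-induced increase can flatten the overall line. A slope around one supports division. A slope around zero with little spread in concentration does not. No cutoff has been validated, so weigh the confidence interval and your assay's precision.

3. Take the dilution-independent metabolites out of the table to be normalized, and note the reason. Any of clinical interest can be examined undivided.

4. Divide the others, in µmol/L, by osmolality in mOsm/kg. Model the logarithm of the result, approximately µmol/mOsm, against dose and time, allowing for repeated samples from each dog.

5. Go back to any response shaped like 1/osmolality and inspect its raw data again.

6. For the hospitalized dogs, multiply concentration by urine volume and compare the doses over matching intervals. A significant normalized difference may not hold for the amount excreted. The single catches cannot offer this check.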